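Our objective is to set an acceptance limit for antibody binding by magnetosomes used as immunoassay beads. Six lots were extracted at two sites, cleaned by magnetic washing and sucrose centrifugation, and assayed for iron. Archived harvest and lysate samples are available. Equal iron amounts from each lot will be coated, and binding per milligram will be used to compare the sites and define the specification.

Unlysed magnetotactic cells can pass through both purification stages, with perhaps only 25–45% of their iron in magnetite. Equal iron therefore need not supply equal bead mass.

Before coating, we will count DNA-stained cells in harvests and lysates to obtain the surviving fraction, u. Each lot's potential overstatement is ku/[f(1 − u)], with relative cell recovery k spanning 0–1 and magnetite share f spanning 0.25–0.45. Ten percent survival permits roughly 45% overstatement. Since this is only a calculated estimate, lots containing cells under electron microscopy will be disrupted, repurified, and reassayed before contributing to the specification.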